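Multiply the charges in a simulation by 0.8, I read, and magnesium binds acetate reasonably while calcium barely binds, probably because real calcium keeps more charge. A protein can thus acquire a fictitious taste for magnesium. What strikes me is that an evenly applied setting gives an uneven error, which longer runs cannot remove.

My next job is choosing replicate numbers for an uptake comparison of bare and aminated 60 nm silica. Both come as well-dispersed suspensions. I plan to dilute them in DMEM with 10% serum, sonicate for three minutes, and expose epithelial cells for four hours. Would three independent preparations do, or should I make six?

I also have two materials under one setting, and if it suits just one, repetition will only sharpen a biased answer. Sonication is my 0.8, and aminated silica may be my calcium. Clumps could push its uptake either way, and I would credit the amines.

For silica this is only a suspicion. But sonication can aggregate aminated polystyrene in serum-containing medium, whereas vortexing leaves it mostly single at first, even near zero zeta potential. With no known mechanism, I have to test.

I'll split each dilution, vortex one half, sonicate the other, and run light scattering with a medium blank, immediately and at four hours. If only the sonicated half broadens, that step goes. If both look poor, I'll examine medium, concentration and stock. Then I'll set replicate numbers from a pilot with matched dispersions.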